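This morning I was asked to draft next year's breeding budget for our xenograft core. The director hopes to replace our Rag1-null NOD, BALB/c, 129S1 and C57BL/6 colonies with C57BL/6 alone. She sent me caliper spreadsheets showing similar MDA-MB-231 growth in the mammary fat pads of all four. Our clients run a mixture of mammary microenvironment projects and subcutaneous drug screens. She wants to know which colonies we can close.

I will recommend keeping the colonies until we have compared them at both implantation sites. The spreadsheets cover fat pad tumor size at one dose over one period. Strains that match there can diverge in the flank, where NOD tends to support this line best and C57BL/6 poorly. Closing NOD could cost our screening clients their best host. A flank comparison cannot speak for mammary projects either, since some stromal effects show only in the fat pad.

The budget therefore needs to cover the following work.

1. I will pilot both sites to choose timing and group sizes. Even in NOD, flank growth can match or lag fat pad growth, depending on the lab.
2. I will randomize females of the same age within each strain to flank or fourth fat pad. If money is tight, I will test NOD, BALB/c and C57BL/6.
3. Each mouse will receive 2.5 million cells from a shared preparation in 100 µL of phosphate-buffered saline. I will add Matrigel only if engraftment demands it, as it might blur host differences.
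4. We will record length × width²/2 for four weeks. The site comparison will fall around day 21, since tumors beyond roughly 500 mm³ develop ulceration and necrosis.
5. I will regress log volume on strain, site, time and their interactions, treating mouse as a random effect. I will test strain by site and tabulate strain ratios with confidence intervals per site.
6. NOD versus C57BL/6 in the flank will be my check that we can detect a host effect.

I will call a colony replaceable for tumor growth only if the intervals exclude a difference that matters at every site its users need. Evidence for this masking comes from one line, with sex and surgery as possible contributors, so clients using other lines will need their own pilots.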